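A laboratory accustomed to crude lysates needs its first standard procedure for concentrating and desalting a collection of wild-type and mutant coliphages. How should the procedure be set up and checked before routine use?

I would standardize on 100 kDa centrifugal ultrafiltration, which concentrates and desalts in one device and suits most coliphages at 15 to 50 mL.

- Treat lysate with DNase I and RNase A (1 µg/mL each, 30 minutes), spin at 8,000 × g for 10 minutes, and filter through 0.45 µm PES.
- Concentrate tenfold at about 2,000 × g, never letting the membrane dry. Use one device per strain to prevent cross-contamination.
- Dilute tenfold in gelatin-free SM buffer and reconcentrate, three times. Avoid water, since many phages need salt and magnesium.
- Rinse the membrane with a little buffer, pool with the concentrate, filter sterilize and store at 4 °C.

Validate with three independent runs of a wild type from each phage family and your most fragile mutant. Titer the input, filtrate and final stock, comparing total PFU. Reasonable acceptance criteria are at least 50% recovery, under 1% in the filtrate, conductivity matching the buffer, no bacterial growth, and less than twofold loss after a month. Check recovery and phenotype for every mutant on its first preparation, keeping some crude lysate as insurance.

For larger volumes, filamentous phages or persistent clogging, precipitate overnight with 10% PEG 8000 and 0.5 to 1 M NaCl, then dialyze. Reserve CsCl gradients for work needing high purity.

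If you have T4 strains lacking both head proteins gp24 (bypass mutants) and Hoc, desalt those by gravity size exclusion on Sepharose 4B. They can lose infectivity in pumped hollow-fiber filtration, possibly from flow and pressure, so test any concentration method on an aliquot first, including centrifugal filters.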